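Calorimetry estimates how crystalline a plastic is by dividing its melting heat by a reference value. For poly(lactic acid), that value depends on crystal form. Adding polyethylene glycol lets ordered crystals grow where the pure polymer makes disordered ones, so following the pure polymer's rule overstates crystallinity.

Cell biologists meet a similar difficulty with TEV protease, an enzyme that cuts a particular protein site. A substitution tolerated in the test tube can almost stop cutting inside cells, probably because an adjacent folded region already limits access. The mechanisms are unrelated, but both predictions assume conditions that have changed.

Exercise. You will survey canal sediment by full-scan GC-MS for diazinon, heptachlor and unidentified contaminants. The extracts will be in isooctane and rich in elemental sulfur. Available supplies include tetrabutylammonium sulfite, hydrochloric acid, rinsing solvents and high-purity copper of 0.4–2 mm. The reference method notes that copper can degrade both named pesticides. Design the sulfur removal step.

Solution. Begin by asking what the reference method's note describes. It concerns fine powder, which occupies the position of the pure polymer or the test tube. Your millimetre-sized granules are the changed case. Treating them as powder exaggerates the loss, probably because they have much less surface, and sends you to sulfite, which is more laborious and recovers some compounds poorly. Reduced cutting hinders the protease user, but here less reaction with the analytes is welcome.

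Powder's heavy losses should not be expected of coarse, activated, rinsed granules. They give approximately 80–90% recovery of these pesticides from solvent and are at least as gentle as sulfite overall. Activate them with concentrated hydrochloric acid and rinse three times each with ultrapure water, methanol and dichloromethane. Add half a teaspoon at a time until discoloration stops, refrigerate overnight, and top up if needed. Real extracts still need confirmation, so run triplicate spikes and a treated blank, and check m/z 64 and 256 for remaining sulfur.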